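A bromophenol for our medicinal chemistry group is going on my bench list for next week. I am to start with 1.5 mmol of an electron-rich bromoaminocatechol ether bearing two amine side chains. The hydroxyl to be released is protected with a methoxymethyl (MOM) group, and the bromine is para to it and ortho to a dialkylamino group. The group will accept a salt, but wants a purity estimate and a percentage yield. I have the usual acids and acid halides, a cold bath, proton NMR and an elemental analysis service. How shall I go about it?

Most people would reach for HCl in methanol, and so would I for an ordinary MOM ether. On this substrate, though, it replaces some of the bromine with hydrogen and some with chlorine. I could see the MOM signals vanish, find the expected aromatic splitting and still hand over a mixture, because the chloride splits just as the bromide does.

The likely cause is that acid reverses the bromination and the released halogen, together with chloride, chlorinates the ring. My choice doesn't depend on that being right, since HBr works for this compound. HCl does suit the isomer with bromine meta to the hydroxyl and para to methoxy, but that isn't the one I will have.

I will make the HBr in the flask, working in the hood.

1. I will dissolve the 1.5 mmol in 15 mL of methanol, since about 0.1 M is a reasonable place to begin, and cool it to −60 °C.
2. I will add 4 equivalents of acetyl bromide, which is 6.0 mmol, or about 0.44 mL. It must go in slowly because its reaction with methanol is exothermic.
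3. I will stir for 30 minutes in the cold, then for 12 hours at room temperature.
4. I will evaporate under vacuum to obtain the hydrobromide and record its NMR spectrum.
5. I will send a portion for elemental analysis to establish the salt composition.

I expect a purity of about 95% or better, without being able to promise that no trace of debromination occurs.

The yield has to wait for the analysis. This substrate gives a trihydrobromide, and three HBr add about 243 g/mol, so using the free base's molecular weight would badly inflate my figure. I will divide the isolated mass by the confirmed salt's formula weight, compare that amount with 1.5 mmol, and deliver the compound as its hydrobromide.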